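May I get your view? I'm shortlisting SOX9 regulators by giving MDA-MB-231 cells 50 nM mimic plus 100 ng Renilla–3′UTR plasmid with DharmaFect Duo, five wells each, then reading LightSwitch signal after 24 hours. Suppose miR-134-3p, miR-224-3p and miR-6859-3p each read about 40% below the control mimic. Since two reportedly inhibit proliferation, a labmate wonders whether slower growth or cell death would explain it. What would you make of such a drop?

Your labmate's question is fair, because a single Renilla reading has no internal correction for cell number. The timing limits what growth can do, though. MDA-MB-231 cells double in roughly 30 hours, so even complete arrest from the moment of transfection would leave only about 40% fewer cells at 24 hours. Mimics need hours to load and then deplete their targets, and usually slow growth only partly, so a rough expectation is a deficit of 10% or less. The plasmid also isn't copied as cells divide, so extra divisions mostly share out the same templates, and the signal should change less than the cell count.

Death could act faster, but it would have to remove or disable around two-fifths of the expressing cells within a day, beyond any toxicity from the lipid and RNA dose that your control mimic already shares. Reported inhibition of proliferation doesn't imply such rapid killing, and loss on that scale would usually be obvious as rounding and detachment. Look at the wells before adding the reagent.

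The remaining possibility is that a mimic lowers the reporter through its coding sequence, its promoter or an indirect regulator. That can happen for an individual sequence, but it is a less likely explanation for all three, and it is what follow-up of a shortlist is meant to resolve.

I would read the drop as probable repression of the SOX9 3′UTR reporter and shortlist all three. Forty percent is an ordinary size for a microRNA effect, slower growth is very unlikely to account for it, and death is unlikely if the monolayers look alike. Before calling them direct SOX9 regulators, test an empty reporter and seed-site mutants, and check that endogenous SOX9 falls.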